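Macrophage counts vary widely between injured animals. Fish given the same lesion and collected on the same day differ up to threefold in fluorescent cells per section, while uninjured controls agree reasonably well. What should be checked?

My first suspect is where the sections sit relative to the lesion, followed by real differences in lesion size. Macrophage density falls steeply away from a wound, so both can give a threefold spread while leaving controls consistent.

The quickest test uses the slides you already have. Plot counts against section position for a few high and low fish, locating the lesion centre by tissue damage. Similar peaks that were sampled at different positions point to sampling, whereas whole curves that differ point to the injury or the animal.

- For sampling, collect serial sections through the entire lesion and count every third or fourth within a fixed distance of its centre. Keep thickness and orientation constant, and note lost sections, since the damaged centre detaches most easily.

- For lesion severity, plot each fish's count against damaged area on DAPI or TUNEL. If they track, standardise the instrument and depth, use one operator and check for an effect of surgery order. Lesion size can be a covariate, unless your treatment could change it.

- Counting errors grow when activated cells clump and debris autofluoresces. Have someone recount blind, accepting only cells with a nucleus, and check an empty channel for autofluorescence. Use positive area fraction if cells can't be separated.

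- If you use a reporter, mixed copy number or silencing can hide recruited cells, so use carriers from one outcross. Consistent controls make those less likely, but in adult retina, at least, mpeg1:mCherry can label healthy tissue fully and still miss many apparent macrophages in the first days after injury. L-plastin staining will show whether low fish have many unlabelled leukocytes. If so, count by antibody regardless of reporter signal, checking for neutrophils with Mpx.

- The fish themselves may differ, so compare counts by size, sex, tank and signs of wound infection. Match hours since injury too, as early numbers rise quickly.

If none of these explains it, the spread is probably biological, which is not unusual for inflammation. Treat each fish as one replicate, analyse log counts or use a negative binomial model, and size the next experiment from this variance.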